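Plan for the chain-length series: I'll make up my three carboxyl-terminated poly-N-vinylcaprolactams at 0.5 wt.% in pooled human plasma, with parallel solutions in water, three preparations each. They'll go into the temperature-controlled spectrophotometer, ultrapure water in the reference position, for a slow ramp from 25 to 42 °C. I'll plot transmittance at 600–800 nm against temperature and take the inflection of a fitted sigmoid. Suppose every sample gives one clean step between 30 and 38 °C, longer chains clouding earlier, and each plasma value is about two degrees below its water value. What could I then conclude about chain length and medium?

The water reference leaves plasma's own absorption and scattering in the signal. However, plasma absorbs little at 600–800 nm, and a steady background changes the height of the transmittance step without moving its inflection. Bulk plasma proteins also need temperatures well above 42 °C to coagulate, so one clean step that tracks chain length can be assigned to polymer phase separation.

Concentration, ramp and fitting are shared throughout, making the comparisons fair. The direction is sensible too: longer chains gain less entropy from mixing and carry proportionally fewer hydrophilic end groups, while physiological salt tends to favour dehydration. Plasma changes salts, pH and proteins together, so the shift belongs to the medium as a whole.

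Provided the differences exceed the scatter among the three preparations, I can conclude that, at 0.5 wt.%, the cloud point falls with increasing chain length in both media. Plasma lowers it by about 2 °C for all three polymers, so the water values preserve the ranking but overestimate the cloud points in plasma.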